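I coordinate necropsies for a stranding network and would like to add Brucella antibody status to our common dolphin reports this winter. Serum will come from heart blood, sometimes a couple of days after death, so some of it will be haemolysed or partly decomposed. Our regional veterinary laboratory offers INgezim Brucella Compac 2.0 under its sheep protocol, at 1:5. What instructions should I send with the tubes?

Ask for a final dilution of 1:20. Under the sheep protocol, this kit labels around a quarter of zoo dolphins with no suspicion of brucellosis as positive, and even 1:10 labels about one in fifteen. Twentyfold dilution eliminates those calls and preserves the positives from culture-confirmed striped dolphins, whereas fortyfold can let an infection slip through. It is the sensible default for your carcasses too, although detection may differ in another dolphin species and in decayed serum.

At necropsy, note the condition of each sample, including haemolysis and signs of decomposition. Freeze a second aliquot so that a questionable result can be repeated.

Have the laboratory combine 5 µL serum with 95 µL diluent and read optical density at 450 nm. To get percent inhibition, they should divide the sample reading by the negative control reading, subtract that from one, and multiply by 100. The threshold stays at 40%.

Do not exclude early infection on one negative sample. Submit the tubes for testing at 1:20, and list serum quality and the provisional setting beside each result.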